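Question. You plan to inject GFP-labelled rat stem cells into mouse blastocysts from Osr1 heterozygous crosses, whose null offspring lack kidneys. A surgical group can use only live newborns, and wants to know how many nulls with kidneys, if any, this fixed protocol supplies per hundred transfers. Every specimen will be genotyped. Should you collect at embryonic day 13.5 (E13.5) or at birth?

Model answer. Waiting until birth leaves a long interval unobserved, in which an effect could arise and disappear. In mixed blood cultures, for instance, low oxygen initially suppresses interferon production by natural killer cells, but the difference reverses within a week, probably because the controls divide and lose output. Here, rescue needs roughly 30–40% rat cells in the tail, and such embryos reportedly do not survive beyond E14.5. Newborns could therefore show no rescue even though it occurred.

That misleads only someone asking whether kidneys ever formed. The surgeons need live pups, so an embryo that builds kidneys and dies is correctly left out. Collect at birth and report the yield, even if it is zero.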